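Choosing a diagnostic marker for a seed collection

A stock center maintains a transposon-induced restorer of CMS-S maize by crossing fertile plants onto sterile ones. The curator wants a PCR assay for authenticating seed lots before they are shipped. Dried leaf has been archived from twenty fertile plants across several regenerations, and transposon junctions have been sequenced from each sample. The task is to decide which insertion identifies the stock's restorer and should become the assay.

The natural choice is an insertion common to all twenty samples, but this assumes that fertility proves identity. Mutations in many genes restore CMS-S pollen, and each regeneration selects for new ones because unrestored pollen fails. A fertile, correctly labeled plant can thus carry a different restorer. Insisting on a universal insertion may reject the very marker that would expose the substitution, and resequencing will not help. Build the assay as follows.

1. Shortlist insertions present in most samples. At an independent exception rate e, the true insertion misses at least one of n plants with probability 1 − (1 − e)^n. For twenty plants and an assumed e of 0.04, this is more than half. Allow the fewest absences that bring binomial retention above about 95%, which here means accepting eighteen of twenty. Evidence on the rate is thin, so adjust it from the collection's records.

2. Consult the regeneration history. Samples descended from one plant can share a new restorer, so treat their absences as one possible event. Rank by agreement and retain close runners-up.

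3. Screen more plants from each lot, and repeat negative results by PCR on fresh tissue. If the restorer is homozygous seed-lethal, cross each noncarrier to an authentic heterozygote, both in S cytoplasm. Ears with about half defective kernels indicate allelism and cast doubt on the marker. Normal ears indicate another restorer, so keep the marker and catalog that lineage separately. This test is unavailable without a seed phenotype.

4. Resolve linked insertions by pollinating a carrier with a nonrestoring, normal-cytoplasm line. Among recombinants, prefer the insertion that accompanies roughly 50% starch-filled pollen.

5. Describe the insertion as causal only when independent alleles also restore fertility and fail to complement the seed phenotype. A symptomless insertion in the 5′ untranslated region is inconclusive, as it may not disable the gene.

Stocks whose propagation does not select for look-alike mutations need less of this allowance.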